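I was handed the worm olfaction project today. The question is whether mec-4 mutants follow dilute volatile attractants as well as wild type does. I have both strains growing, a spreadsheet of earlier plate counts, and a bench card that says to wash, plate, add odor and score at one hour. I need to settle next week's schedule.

That wash worries me, because it leaves mec-4 clumped for some 15 minutes while the odor dissipates. Could I subtract worms at the origin? No, those that left late still missed the early gradient.

I need new plates, then. I'll give both strains 15 minutes to scatter, spot odorant and solvent, and hold the azide another 5 minutes. I'll score everything at 2.5 hours, safely past two, taking (odor − control)/(odor + control) from trapped animals alone. The wait is a rule of thumb, so I'll first watch how quickly our allele separates.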